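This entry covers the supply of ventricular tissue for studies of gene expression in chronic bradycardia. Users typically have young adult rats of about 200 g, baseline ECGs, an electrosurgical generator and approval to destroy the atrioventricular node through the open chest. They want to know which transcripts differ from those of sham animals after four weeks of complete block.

1. Ablate from the surface, because an inserted, energized needle sticks and often causes fatal tearing when removed.
2. Use a polished, rounded 0.8 mm tip, because a 2 mm tip usually causes lethal aortic bleeding.
3. Rest it between the fat pad and aorta, avoiding the vessel, and coagulate at 20 W for 5 seconds. Heat reaches the node without penetration.
4. Before committing to sequencing, pilot the operation and count four-week block among all operated rats, because experience elsewhere is mixed.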